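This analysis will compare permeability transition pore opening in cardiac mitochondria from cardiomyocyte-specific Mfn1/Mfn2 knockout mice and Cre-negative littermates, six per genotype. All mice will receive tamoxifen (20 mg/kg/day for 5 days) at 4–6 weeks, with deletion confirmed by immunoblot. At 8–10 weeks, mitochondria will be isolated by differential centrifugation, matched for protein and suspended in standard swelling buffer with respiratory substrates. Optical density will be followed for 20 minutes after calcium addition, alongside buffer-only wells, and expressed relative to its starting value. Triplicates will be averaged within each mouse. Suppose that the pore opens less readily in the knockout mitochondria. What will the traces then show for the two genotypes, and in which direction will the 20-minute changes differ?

I start from what the plate reader sees. When the pore opens, solutes and water enter the matrix, the mitochondria swell and scatter less light, and optical density falls. A pore that opens less readily should therefore delay or reduce that fall.

Could calcium lower the signal through nonspecific damage instead? It can, particularly at very high loads, but the abrupt, large swelling of energised heart mitochondria under standard conditions is predominantly permeability transition. The buffer-only wells capture spontaneous deterioration, though not calcium-dependent damage. To erase the difference, such damage would have to rival pore-driven swelling or selectively affect the knockouts, which seems unlikely over 20 minutes. Cyclosporin A wells would help confirm the attribution, but I don't need them to predict the direction.

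I also wonder whether dividing by starting optical density really cancels the difference in morphology. Mitochondria lacking both mitofusins tend to be smaller, with altered cristae, so equal protein need not give equal scattering or equal swelling range. Normalisation corrects the starting level but not that range. Still, reversing the result would require knockout mitochondria to lose considerably more signal per opening event, and smaller or partly disrupted organelles would more plausibly lose less. This could affect the size of the gap, so I wouldn't read it as an exact percentage of pores opened.

I expect both traces to start at 1 and decline after calcium, with the Cre-negative controls falling earlier and more steeply, while buffer-only wells stay comparatively flat. The knockout trace should lie above the control trace, giving a higher relative optical density at 20 minutes and a smaller decrease from baseline. If the calcium load eventually swells both populations completely, the endpoints will draw together and the longer knockout lag will be the clearer difference.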